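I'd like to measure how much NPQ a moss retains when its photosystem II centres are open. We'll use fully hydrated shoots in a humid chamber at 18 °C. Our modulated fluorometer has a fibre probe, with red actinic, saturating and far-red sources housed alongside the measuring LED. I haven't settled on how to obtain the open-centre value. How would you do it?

You will be looking for a small change from a dark reference, and the natural way to reach the second state is to turn on another part of the same instrument. That is safe only if the instrument measures identically with that part on and off. Otherwise its own shift is mixed into the sample's.

For you, that part is the far-red source used to reopen centres. On some fluorometers it raises the measuring-light output, which inflates Fo′ and hides open-centre NPQ. Your moss could seem to retain less than it does, though only a test will tell whether your unit is affected.

Put an inert fluorescent standard under the probe and find g, the far-red on/off signal ratio, at your working settings. Moss won't serve, because far-red changes its centre closure. Record Fo and Fm, induce quenching, and read Fo′ during ten seconds of far-red. Divide far-red readings by g, remove the photosystem I contribution from everything, and calculate (Fo/Fo′ − 1) × Fm/Fo.

Then check it with pulses during recovery, provided that the centres reopen almost fully. Plot Fm/F′ − 1 against Fm/Fm′ − 1 for each sample. The slope should equal your open-centre NPQ divided by the closed-centre value.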